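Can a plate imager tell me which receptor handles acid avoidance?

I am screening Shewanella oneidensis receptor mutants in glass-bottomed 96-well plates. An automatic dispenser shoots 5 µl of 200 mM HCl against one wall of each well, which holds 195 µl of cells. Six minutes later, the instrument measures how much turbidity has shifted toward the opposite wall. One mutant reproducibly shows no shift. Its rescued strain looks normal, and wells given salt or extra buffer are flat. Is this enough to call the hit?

It is enough to say that the gene is needed for redistribution after a bulk acid dose. Each well receives 200 × 5 / 200 = 5 mM acid, potentially enough to drop broth by a couple of pH units. The imager thus mixes up navigation with behavior during minutes in acidic medium, and your hit might flee a local gradient as well as its parent. None of your controls separates those effects. Counting reversals in evenly acidified wells would not show directed movement either.

First, titrate both fresh and spent medium to see what 5 mM does. Plate scores may be sound if pH holds steady, and how often they mislead in your species is unknown.

The decisive step is to move to a microscope and watch the initial response at unchanged bulk pH. Feed 25–100 mM HCl through a microinjection needle into 270 µl, starting around 0.4 picoliters per minute and keeping flow too weak to move cells. Capture 30 frames per second for five seconds before the needle enters and 10–30 seconds afterward. The parent should vacate the area in about ten seconds, while a swimming but nonchemotactic strain should not.

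Remove the background, merge frames into 0.2-second projections, and count streaks as swimmers. Divide by the mean count before entry and multiply by 100. Collect three or more movies per strain and test strain × time with repeated-measures ANOVA.

Include multiple knockouts, even of genes your screen passed over, since redundant receptors look unimportant individually. A mutant that leaves faster probably lacks a modulator.

Next, combine the acid with an attractant that the medium lacks. Specifically acid-blind cells should swim to the tip, while responsive ones stop outside a cleared zone. Compare thresholds by diluting the acid and scoring clearance at 60 µm, bearing in mind that needle concentrations exceed actual exposure. Finish with other acids and concentrated buffers on either side of medium pH, since base attraction can use different receptors. Even then, direct proton detection remains unproven.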